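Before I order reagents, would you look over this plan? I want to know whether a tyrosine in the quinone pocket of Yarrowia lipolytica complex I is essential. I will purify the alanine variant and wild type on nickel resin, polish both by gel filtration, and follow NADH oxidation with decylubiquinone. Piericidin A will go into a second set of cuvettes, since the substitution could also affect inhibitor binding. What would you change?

Change the donor to deamino-NADH (dNADH). The alternative dehydrogenase NDH2 can accompany Yarrowia complex I through both columns. It oxidizes NADH and largely ignores piericidin, so a dead variant then looks active and resistant. Complex I accepts dNADH while NDH2 uses it poorly, which largely removes the false rate.

Assay both enzymes with 200 µM dNADH and 200 µM decylubiquinone, with and without 1 µM piericidin A, reading 340 minus 380 nm. Expect a small background. If the uninhibited variant runs no faster than inhibited wild type, report no detectable activity.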